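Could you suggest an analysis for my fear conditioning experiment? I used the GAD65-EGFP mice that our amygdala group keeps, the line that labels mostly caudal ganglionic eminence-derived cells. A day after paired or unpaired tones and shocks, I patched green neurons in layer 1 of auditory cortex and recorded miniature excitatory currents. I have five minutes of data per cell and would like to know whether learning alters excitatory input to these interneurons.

A cell in these mice glows because the transgene is active in it, and how well that tracks GABAergic identity depends on the region. In the basolateral amygdala, tentative evidence suggests that around one green cell in three is a principal neuron. Your colleagues working there should check with CaMKII or Slc17a7 and identify their cells individually. You recorded in cortical layer 1, where the neurons are essentially all inhibitory and the line's usual selectivity holds, so treat your cells as interneurons.

1. Code the files to hide the training group, and apply uniform limits for noise and series resistance drift.

2. Detect events with a single threshold over equal lengths of stable recording.

3. Calculate each cell's event frequency and median amplitude.

4. Compare paired and unpaired training with a mixed model that groups cells by animal, and give effect sizes with confidence intervals.

Keep every cell that passes the recording criteria. You can state the outcome as a finding about labeled layer 1 interneurons without any further staining.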